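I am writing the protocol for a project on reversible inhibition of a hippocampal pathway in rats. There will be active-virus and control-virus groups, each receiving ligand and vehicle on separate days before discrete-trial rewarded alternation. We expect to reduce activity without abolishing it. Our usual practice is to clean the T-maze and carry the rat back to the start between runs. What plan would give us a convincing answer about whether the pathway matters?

Build in two versions of the task, one stationary and one with the maze rotated between sample and choice. Carrying the rat already discourages body-turn strategies, and cleaning reduces scent, but the arms still look and feel different. Those differences can mask incomplete inhibition, and rotation makes them unreliable.

Use a symmetrical cross maze surrounded by clear landmarks. After roughly twelve standard eight-trial sessions, give at least four rotation sessions without drug. Every run starts from whichever arm faces south, with north blocked. Following the forced sample, lift the rat and rotate 90° or 180° in either direction. Balance angle, direction, and sample side, never using one value three times consecutively. Bait and score the opposite room location. Keep handling equal and delays near 10 seconds in both versions.

Counterbalance drug and task order, compare baseline accuracy and running times, and verify that controls remain well above chance. Test virus by drug within each version, and the three-way interaction before claiming specificity. The supporting evidence is modest, and added difficulty may explain rotation's benefit.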